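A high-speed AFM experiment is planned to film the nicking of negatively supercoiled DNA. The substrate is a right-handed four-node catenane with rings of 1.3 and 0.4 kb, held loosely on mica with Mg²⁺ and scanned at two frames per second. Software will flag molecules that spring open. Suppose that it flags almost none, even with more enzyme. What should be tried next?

The detector awaits the loss of a structure that immobilisation may already have removed. In such cases, releasing a strain can have an unexpected effect, by freeing a deformation that the strain was holding back.

Small DNA keeps few plectonemes on Mg²⁺ mica, so this substrate may start out open. Its negative supercoiling probably restrains a positive loop favoured by the right-handed link. A nick could let that loop form, and the software would miss a successful reaction.

In still images, these catenanes are more often clustered when nicked than when supercoiled. Whether they refold while attached and rapidly scanned needs testing. Nick a portion in a tube, verify it on a gel, and film it and untreated DNA under identical conditions, with unlinked plasmids to gauge plectoneme survival. If the nicked catenanes are more clustered, search the reaction movies for crossings that draw together, retaining frames in which they merge too closely to trace.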